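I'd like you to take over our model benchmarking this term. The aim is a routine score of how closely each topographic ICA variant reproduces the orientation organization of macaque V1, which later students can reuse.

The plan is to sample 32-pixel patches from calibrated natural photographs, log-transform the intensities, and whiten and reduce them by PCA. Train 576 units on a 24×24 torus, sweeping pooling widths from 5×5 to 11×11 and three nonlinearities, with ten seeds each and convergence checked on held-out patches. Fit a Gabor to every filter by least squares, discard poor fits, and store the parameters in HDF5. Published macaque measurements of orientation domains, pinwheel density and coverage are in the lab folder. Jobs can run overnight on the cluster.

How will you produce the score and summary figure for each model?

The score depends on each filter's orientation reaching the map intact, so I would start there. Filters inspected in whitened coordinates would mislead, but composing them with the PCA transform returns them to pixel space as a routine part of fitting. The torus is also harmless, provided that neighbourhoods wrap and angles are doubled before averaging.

The larger question is which space the map belongs in. Position in macaque V1 tracks position in the visual field, so a cortical domain corresponds to a small region of the scene. Our lattice only brings together filters with correlated energies. Nothing stops several distant clusters with different orientations from sharing the same pixels, so lattice pinwheels could earn a high score for a model that is scrambled in visual space.

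The smallest check needs only the stored Gabor fits. I would place each unit at its fitted centre, measure orientation agreement between nearest neighbours using doubled angles, and repeat after 10,000 shuffles of orientation among those centres. Synthetic domains with realistic scatter and the same unit count would confirm that the test is sensitive enough. Agreement above the 95th percentile would justify going on to macaque spacing and pinwheels. A typical value would mean no detectable domains, and an unusually low one would mean that similar orientations avoid each other. Both count against macaque-like organization, however good the coverage.

That percentile will be the score, plotted for all ten seeds beside the unsmoothed visual-space map, with the lattice shown only for comparison.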